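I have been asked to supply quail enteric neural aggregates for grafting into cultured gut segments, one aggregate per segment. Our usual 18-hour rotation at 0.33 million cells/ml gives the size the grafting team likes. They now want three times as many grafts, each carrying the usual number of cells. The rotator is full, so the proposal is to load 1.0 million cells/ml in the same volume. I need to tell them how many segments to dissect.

I cannot promise triple the usable grafts. At that density I expect smaller, disproportionately numerous aggregates, even though their growth is self-limiting. Cell content follows diameter cubed, so a hypothetical 20% narrowing would halve each graft's dose and give 3/0.8³, about six times the aggregates, assuming unchanged packing and incorporation. I will keep 0.33 million and borrow rotator space or run three batches. The evidence for this effect is slim, so I will also pilot both densities and count aggregates within the accepted size range before anyone dissects.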